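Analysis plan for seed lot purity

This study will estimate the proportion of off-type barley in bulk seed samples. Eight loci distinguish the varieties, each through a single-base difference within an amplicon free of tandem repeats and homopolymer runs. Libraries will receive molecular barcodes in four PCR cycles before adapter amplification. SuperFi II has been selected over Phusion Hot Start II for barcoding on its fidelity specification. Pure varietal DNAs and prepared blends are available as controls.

The enzyme will be used as selected. A direct comparison of polymerases would be necessary if varieties were distinguished by repeat length, because slippage during barcoding creates false length alleles at rates that fidelity does not predict, and consensus leaves the differences between enzymes in place. All eight markers here are substitutions in non-repetitive sequence. Misincorporation is therefore the relevant polymerase error, and enzyme rankings for stutter have no bearing on the choice.

Reads will be assigned to loci and grouped by barcode. Families with at least three reads will each contribute one consensus sequence. At each locus, the off-type allele fraction will be the number of families carrying the alternative base divided by all families with a base call.

Pure varietal DNA will establish the substitution background at each position, and the blends will confirm recovery near the reporting limit. For homozygous varieties, the off-type DNA proportion will be estimated by averaging background-corrected fractions over the loci at which the two varieties differ. Replicate extractions will provide the uncertainty, and signals indistinguishable from background will be reported as not detected.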